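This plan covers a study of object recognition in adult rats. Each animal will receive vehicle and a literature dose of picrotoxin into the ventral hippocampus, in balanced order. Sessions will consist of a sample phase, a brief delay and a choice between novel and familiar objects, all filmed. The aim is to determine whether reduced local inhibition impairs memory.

Lower preference alone will not establish memory loss. Even without stress, "subconvulsive" doses of 100–150 ng per side can curtail sampling and elicit seizure signs in most rats. Because published experience is inconsistent, we will pilot our dose and reduce it if signs occur. We will record shakes, twitches and convulsions from infusion onward, exclude convulsing animals, compare sampling across treatments, and relate preference to remaining signs. If either confound is present, we will name it and report impaired novelty preference. Counterbalanced muscimol will test hippocampal involvement, since dorsal inactivation can disrupt recognition after only one minute.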